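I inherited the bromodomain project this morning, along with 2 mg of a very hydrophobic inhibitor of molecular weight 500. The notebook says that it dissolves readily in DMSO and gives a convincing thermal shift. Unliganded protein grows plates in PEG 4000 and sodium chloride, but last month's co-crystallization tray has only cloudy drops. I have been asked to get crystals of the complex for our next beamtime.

Before screening more reservoirs, I should ask what that cloudiness is. Dissolving in neat DMSO says little about staying dissolved after an elevenfold dilution into PEG and salt. The inhibitor could be falling out heavily enough to prevent growth. Using less might clear the drops at the expense of occupancy, so I'll change its solvent first.

One milligram in 200 µl makes 10 mM. For that liquid I'll use 25% Cremophor EL, 24.5% ethanol and 40% PEG 400 by volume, buffered with 5 mM Tris-HCl pH 8.0. Each drop gets 1 µl protein and 1 µl well solution, followed by 0.2 µl of the new stock. My hope is that micelles keep the compound dispersed.

I can't assume this recipe transfers between proteins, so DMSO gets the neighboring row. Both rows need blanks. Clouding without protein would implicate the inhibitor, whereas clouding without inhibitor would suggest that my bromodomain dislikes the mixture. I'll call any crystal a complex only after seeing ligand density in an omit map.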